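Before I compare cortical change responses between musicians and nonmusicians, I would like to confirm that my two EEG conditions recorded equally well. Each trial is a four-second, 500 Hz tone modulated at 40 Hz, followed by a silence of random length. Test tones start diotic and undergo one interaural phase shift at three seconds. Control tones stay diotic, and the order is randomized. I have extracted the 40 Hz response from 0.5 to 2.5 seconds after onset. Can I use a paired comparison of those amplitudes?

Yes, the paired comparison suits this design. It becomes misleading when interaural phase switches repeat regularly and the modulation rate is a multiple of the switch rate. A harmonic of the switching response then shares the 40 Hz bin and may inflate it, which is a reason to modulate near 80 Hz.

Your tones contain just one shift, and your window closes before it happens. There is no periodic switching response, and any brief suppression after the shift also lies outside the window. The sounds are identical during the period you measure, so keep 40 Hz and proceed.

1. Apply the same artifact criteria to both conditions, and keep similar trial counts.
2. Average the complex spectra of the two-second windows for each listener and condition, then take the 40 Hz magnitude.
3. Calculate the mean paired difference and its confidence interval, and see whether it excludes differences large enough to matter.
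4. Examine noise levels and rejected trials for anyone with a large mismatch.

If the conditions agree, go on to compare the change responses between your groups.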